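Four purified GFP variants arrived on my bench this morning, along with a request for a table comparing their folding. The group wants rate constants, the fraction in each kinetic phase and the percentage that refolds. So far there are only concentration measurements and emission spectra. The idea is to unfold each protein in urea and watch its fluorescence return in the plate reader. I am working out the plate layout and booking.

The layout depends on one thing: some of the returning light may come from chromophores maturing for the first time. Purified stocks can apparently contain immature protein, typically worth 10–20% of recovery. If I count that as folding, each true folding fraction shrinks by 10–20% of its value.

Each variant therefore needs three sets of wells. The first gets protein treated for 10 minutes at 95 °C in 8 M urea and 1 mM DTT, then diluted 100-fold into aerated buffer at 25 °C. The second is identical except for 5 mM dithionite during denaturation only. The third holds undenatured protein for bleaching correction. I cannot share one dithionite control, because maturation rates range from roughly 0.01 to 0.1 min⁻¹.

I will book six hours to cover five half-times at the slow end, and initially read at least every 25 seconds.

The reduced wells give kmat through F = A[1 − exp(−kmat·t)]. The unreduced wells get a sum of three such terms, with amplitudes A1, A2 and A3 and all rates floating. Sensible starting guesses are 1.5 and 0.15 min⁻¹, conventionally the routes with correct and incorrect proline isomers, and 0.02 min⁻¹ for k3. The last term stays only if the data justify it.

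Then comes the deciding comparison. Wherever k3 equals kmat within error, I will label that phase maturation and give it its own branch in the scheme: unfolded immature, then folded dark, then fluorescent. Seeing k3 track kmat across variants with different rates would be more convincing than one match. Disagreement calls for checking aggregation or trapped intermediates. If kmat lies close to k2, I must hold the third rate at the measured value and warn that the amplitudes are poorly determined.

For matching variants, my table will divide A1 and A2 by their sum, list A3/(A1 + A2 + A3) separately, and specify that yields omit A3. Matching rates are indirect evidence, so I will request intact mass spectra, which may show immature species 2 or 20 Da heavier.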